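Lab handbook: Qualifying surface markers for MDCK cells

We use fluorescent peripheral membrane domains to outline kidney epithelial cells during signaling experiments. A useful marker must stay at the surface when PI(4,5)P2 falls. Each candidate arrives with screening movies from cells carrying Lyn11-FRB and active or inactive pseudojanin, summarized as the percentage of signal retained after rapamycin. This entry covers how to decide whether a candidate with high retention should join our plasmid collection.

Do not approve a marker on retention alone. Lyn11-FRB may have removed part of its membrane pool before filming, leaving a remainder that hardly responds. Steps 2 and 5 carry the most weight.

1. Transfect four wells with candidate only, candidate plus anchor, the entire recruitment system with candidate, and free EGFP. Equalize total DNA, expression and time to imaging so that the wells are comparable. Put lipid sensors in additional wells, because they too can displace candidates.

2. Before adding any drug, score L = 100 × M/(M + C), with M the mean membrane intensity and C the mean cytosolic intensity. Compare the scores directly and inspect the candidate's normal membrane pattern. The screen misses anchor effects because its inactive control includes the anchor and its percentages discard the starting level.

3. Calculate 100 × L(EGFP)/L(baseline). This gives the apparent retention of a completely released marker. With an illustrative floor of 14 and baseline of 17.5, a marker that fell off entirely would still score 80%.

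4. If the anchor depresses L, rescreen with less anchor plasmid or another tether. Require both a recovered baseline and rapamycin-induced sensor release, because either change could weaken depletion.

5. Challenge every apparently resistant candidate with constitutively active 5-phosphatase IV for roughly 14 hours, since this depletes the lipid without an anchor. Include inactive-enzyme and candidate-only wells. Check that a PI(4,5)P2 sensor is lost from the surface and a phosphatidylserine sensor is retained, to show that depletion is effective and selective.

6. Withhold general approval if only active enzyme displaces the candidate. This suggests lipid dependence, though long depletion can have indirect effects. If its baseline was unaffected by the anchor and well above EGFP, its screening result still supports use over minutes.

Record the raw scores for every candidate. Anchor interference is poorly characterized, and we cannot predict which domains or cell types will show it.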